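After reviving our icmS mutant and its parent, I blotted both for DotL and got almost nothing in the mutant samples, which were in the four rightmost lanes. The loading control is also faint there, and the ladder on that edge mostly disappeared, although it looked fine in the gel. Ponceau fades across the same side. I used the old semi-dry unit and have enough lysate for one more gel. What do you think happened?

The transfer almost certainly failed on that side, probably through poor contact in the semi-dry unit. Your mutation can't fade the ladder, so this blot says nothing about DotL yet.

1. Use a wet tank if possible, at 100 V for 60 to 90 minutes with cooling. Otherwise, clean the plates, soak the papers evenly and roll out bubbles.
2. Test the transfer with ladder across a spare gel before risking your lysate.
3. Alternate parent and mutant in the central lanes, and check Ponceau before probing.

If DotL is still low after an even transfer, that may be real, because icmS mutants lose DotL in stationary phase. Fresh exponential cultures would test that.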